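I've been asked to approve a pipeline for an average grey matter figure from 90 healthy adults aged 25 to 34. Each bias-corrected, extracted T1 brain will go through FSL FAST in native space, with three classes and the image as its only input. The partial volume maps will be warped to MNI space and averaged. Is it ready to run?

FAST, MNI and averaging together make me wonder whether one outside assumption is entering every fit. If so, the estimates could all shift to accommodate it. Virologists who wrongly assume that two colour tags contribute equally end up undercounting the genomes that start an infection in a cell. With FAST, MNI tissue priors can skew the labels even as a mere initialization, and the average keeps the skew. That's why cohort priors should come from prior-free segmentations.

For this to happen, though, FAST has to receive the tissue priors. Ours sees only the image and initializes from its intensities. MNI arrives afterwards, as a coordinate system, when the tissues have already been assigned.

I'll approve the pipeline as written: segment in native space, warp the maps and average them.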